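Blocking lysosomes is meant to reveal how fast a cell recycles its contents: fluorescently tagged parcels pile up and can be counted. With long exposure, however, counts can shift in mutants that cannot make the parcels, possibly because the drug disturbs other processes. Any extra spots inflate the estimate.

The general difficulty is that a drug's effect equals its target's contribution only if nothing else feeding the measurement changes.

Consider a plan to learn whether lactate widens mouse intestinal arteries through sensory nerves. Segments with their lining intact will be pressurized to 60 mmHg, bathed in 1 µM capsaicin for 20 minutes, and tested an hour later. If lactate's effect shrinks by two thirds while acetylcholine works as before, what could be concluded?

Again, an entire drug effect would be assigned to one target, although a neighbour contributes to the same outcome. If that neighbour also suffers, the target gets too much credit. Lost dilation corresponds to the spot count, and lost nitric oxide (NO) from the lining would be the spurious addition. An endothelial response could pass for a neural one.

In rat mesentery, capsaicin releases the nerve messenger CGRP, which almost shuts down stimulated NO production within an hour. Prostanoids substitute, leaving acetylcholine relaxation intact. In mice this is a suspicion, but enough to limit the claim to "capsaicin-sensitive".

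To settle it, give companion segments 10 µM indomethacin against prostanoids and 70 mM KCl against hyperpolarization. Test acetylcholine an hour after capsaicin or vehicle. Weaker relaxation, with a preserved response to an NO donor, would reveal an endothelial deficit. Then borrow the logic of the mutant, and test lactate in denervated arteries that have never received capsaicin.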